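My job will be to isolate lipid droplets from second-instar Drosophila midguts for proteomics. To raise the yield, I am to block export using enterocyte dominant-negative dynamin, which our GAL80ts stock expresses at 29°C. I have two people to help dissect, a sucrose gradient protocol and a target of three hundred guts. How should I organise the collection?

It would be easy to assume that longer induction means more material. But cells go on responding, and an early advantage can disappear. A sensitive T cell receptor outperforms a weak one at four hours, only for the weak one to draw level overnight as the readout plateaus.

My advantage is the extra fat, which is worse off because it actually declines. Dynamin-blocked guts fill within 3–6 hours, then lose much of their droplet load by 24, perhaps through impaired uptake. Overnight induction could waste all that dissection.

I will hold larvae at 18°C and move small batches onto prewarmed food at intervals, dissecting each about 6 hours after its own shift. Nile red on siblings should confirm loading before I pool them.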